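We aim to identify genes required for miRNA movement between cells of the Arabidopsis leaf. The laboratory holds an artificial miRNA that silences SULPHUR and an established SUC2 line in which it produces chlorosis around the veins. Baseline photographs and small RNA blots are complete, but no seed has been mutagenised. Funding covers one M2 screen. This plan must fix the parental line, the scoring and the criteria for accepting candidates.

Bleaching around veins in a SUC2 line partly reports phloem delivery and passage through primary plasmodesmata. It can persist when secondary plasmodesmata are defective, so screening our existing line could miss the mutants we want.

1. We will express the miRNA from the epidermal ATML1 promoter. This is the decisive choice. The epidermis has little chlorophyll, so visible bleaching requires crossing secondary plasmodesmata into the mesophyll.
2. From several single-locus lines, we will choose a fertile parent with pale blades and green veins. Higher doses also stunt growth, so abundance in our SUC2 line will be the starting guide.
3. We will validate it by expressing tagged P19, which sequesters small RNA duplexes, from the mesophyll CA1 promoter. This should reduce bleaching, whereas binding-defective P19 should not.
4. We will score M2 seedlings against the parent as chlorotic area divided by total rosette area, selecting partial regreening. Redundancy and lethality make complete suppression unlikely.
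5. Before discarding any candidate with less miRNA, we will compare its mesophyll/epidermis miRNA ratio with the parent's. A lower ratio suggests impaired movement. A hemizygous reporter will control for reduced dose.
6. We will require unchanged AGO1 loading. Ideally, SULPHUR mRNA will remain at parental levels in isolated epidermis while rising in whole leaves.
7. We will test physical arrival by immunoprecipitating mesophyll P19 and normalising captured artificial miRNA to miR159.
8. We will measure carboxyfluorescein movement from the upper to the lower leaf surface, since hits may affect general trafficking. Plasmodesmata will be counted between layers, because counts within a layer mix primary and secondary channels.

Normal graft transmission or root movement will not disqualify a candidate. Evidence for this design's advantage is limited and its hit rate is unknown, so we will cross confirmed mutants into the SUC2 line to compare sensitivity.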